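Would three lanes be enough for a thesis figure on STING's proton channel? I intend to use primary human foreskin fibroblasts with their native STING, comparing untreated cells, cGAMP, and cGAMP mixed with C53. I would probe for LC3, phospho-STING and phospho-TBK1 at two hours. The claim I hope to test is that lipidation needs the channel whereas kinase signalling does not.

The customary design mixes inhibitor with agonist and treats surviving phosphorylation as proof that STING is otherwise fine, but it overlooks where STING goes. In fibroblasts the mixture keeps STING from the Golgi, and phosphorylation blots can miss that. Most LC3 puncta form on post-Golgi vesicles, so if the stall is sufficient to prevent lipidation, your third lane would lose it with or without a role for the channel.

Add a sample that receives C53 once STING is at the Golgi but before lipidation sets in. If arrival peaks 30–60 minutes after cGAMP, as it seems to in fibroblasts, that is your window. Include C53 alone too, and keep the two-hour harvest.

Other groups' trafficking results do not all agree, so stain STING and GM130 over 0–120 minutes in every condition at your chosen dose.

If delayed C53 acts by shutting off proton flow, which is the best bet, lost lipidation in that sample supports your claim. Run five lanes, and make the claim only alongside images of STING reaching and leaving the Golgi.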